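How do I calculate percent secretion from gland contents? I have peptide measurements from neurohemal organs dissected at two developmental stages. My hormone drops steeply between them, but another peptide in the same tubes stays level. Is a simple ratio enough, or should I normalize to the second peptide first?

The usual calculation is 1 − (after / before), but it counts hormone left behind during dissection as secreted. Normalizing helps only if the reference occupies the same places as your target. For example, crab ecdysis-triggering hormone clusters on parts of the pericardial organ that are easily lost at molting. Missing them can fake a drop of around 95%, which the evenly distributed peptide CCAP fails to flag.

Locate both of your peptides with double-stained whole mounts. Then, crucially, inspect each new organ for the hormone-rich parts before homogenizing it. Reject by anatomy only, and give rejection counts for each stage. Trim some complete organs from one stage to see whether damage alone recreates your drop.

Apply the ratio to intact organs closely bracketing the event, and stain others for emptied terminals. Look for a matching pulse in blood, confirmed by HPLC co-elution with synthetic peptide. Concentration × blood volume shows whether stores could cover that pulse, although it ignores clearance.

Without evidence of completeness, skip the percentage, present the amounts, and acknowledge that tissue loss may differ between stages.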